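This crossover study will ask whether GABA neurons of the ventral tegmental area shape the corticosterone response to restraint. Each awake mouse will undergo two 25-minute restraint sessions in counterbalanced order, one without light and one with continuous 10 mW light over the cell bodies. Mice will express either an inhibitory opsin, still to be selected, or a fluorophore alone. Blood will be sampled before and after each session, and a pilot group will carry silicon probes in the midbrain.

The light must act for 25 minutes, which decides the opsin. At this power in restrained mice, eArch3.0's effect on accumbens oscillations declines over one minute, whereas eNpHR3.0's persists for half an hour. A hormone comparison made with eArch3.0 might understate the neurons' contribution. We will therefore express eNpHR3.0 and give both groups the same 561 nm light.

Because findings vary among laboratories, the pilot recordings will be analyzed first. For each light-responsive unit, firing in five-minute bins will be expressed as a percentage of its light-off rate during restraint. Each bin will be tested against 100% with a one-sample t test, using a Bonferroni threshold of 0.05/5. We will also compare the first minute with the last and inspect post-light firing before release.

The primary outcome will be each mouse's corticosterone rise with light minus its rise without light, compared between opsin and fluorophore groups. Fading or rebound in the pilot will prompt a shorter exposure or validation of another inhibitor. The crossover will begin only once suppression lasts through the final bin.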